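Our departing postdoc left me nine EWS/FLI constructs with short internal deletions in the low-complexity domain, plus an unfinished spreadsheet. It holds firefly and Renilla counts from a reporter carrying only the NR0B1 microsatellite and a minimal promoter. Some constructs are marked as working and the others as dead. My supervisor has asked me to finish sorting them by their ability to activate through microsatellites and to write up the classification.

I am changing "dead" to "low on the isolated repeat." Such a mutant could reach wild-type output in the intact promoter while activating only some endogenous targets. Help from neighboring factors is a possible but unproven explanation. The precedent is thin, so my own constructs must settle the matter.

I will rerun all nine, especially the negatives, on the old reporter and on a promoterless firefly vector carrying about 1.6 kb of NR0B1 promoter, including the identical repeat and the start site. Versions lacking the repeat will reveal whether it is required. Each run needs empty vector, wild type and a complete EWS-domain deletion, with proteins at similar levels.

The spreadsheet gets two unaveraged columns of (F_mutant − 1)/(F_wild-type − 1), where F is firefly/Renilla relative to empty vector. Variation among complete-deletion replicates defines failure. Two passes mean active, one means context-dependent, and none means inactive in these assays.

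Finally, I will deplete the fusion in sarcoma cells and compare transcriptome-wide rescue by representatives of each category with rescue by wild type.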